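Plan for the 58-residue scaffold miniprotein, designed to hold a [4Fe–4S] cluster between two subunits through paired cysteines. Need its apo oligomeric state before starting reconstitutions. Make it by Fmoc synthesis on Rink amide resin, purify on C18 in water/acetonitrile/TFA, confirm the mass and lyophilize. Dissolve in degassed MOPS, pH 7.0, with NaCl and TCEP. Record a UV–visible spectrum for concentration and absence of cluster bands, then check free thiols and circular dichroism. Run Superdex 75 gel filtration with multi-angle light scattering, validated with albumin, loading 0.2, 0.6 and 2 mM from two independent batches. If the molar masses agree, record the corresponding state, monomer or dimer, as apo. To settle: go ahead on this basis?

My first question is whether the material will really be apo. Cysteines arranged to share a cluster between subunits could also share zinc, producing a dimer with no visible absorption. That would worry me for a protein purified from cells under native conditions. This chain, however, is synthetic and purified in TFA, where protonated thiols release metals. Bridging even the 0.2 mM sample completely would take about 100 µM zinc, far above plausible contamination of a clean buffer.

Disulfides could also create a false dimer. Acidic purification slows their formation, degassed buffer with TCEP keeps the cysteines reduced, and the thiol check should expose substantial oxidation. TCEP itself reacts with Ellman's reagent, but accounting for the reductant is an ordinary part of that assay. Residual trifluoroacetate should separate from the peptide on the column, and circular dichroism will show whether the redissolved material has secondary structure.

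Next I wonder whether a method usually applied to larger proteins suits one of roughly 6.5 kDa. A loosely folded apo monomer might elute like a compact dimer, but light scattering measures mass independently of elution position. Small proteins scatter weakly, yet these loads are roughly 1.3 to 13 mg/mL, which should give adequate signal after column dilution. The refractive index increment may differ from albumin's by a few percent, far too little to confuse masses that differ twofold.

Finally, a weak dimer could dissociate during the run. The tenfold loading range addresses this, because an appreciable equilibrium should make the measured mass drift with concentration, and the plan assigns a state only if the masses agree.

I would go ahead as planned. I am fairly confident that consistent masses near the monomer or dimer value would identify the apo state in this buffer and concentration range, with little risk from hidden metal or oxidation.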